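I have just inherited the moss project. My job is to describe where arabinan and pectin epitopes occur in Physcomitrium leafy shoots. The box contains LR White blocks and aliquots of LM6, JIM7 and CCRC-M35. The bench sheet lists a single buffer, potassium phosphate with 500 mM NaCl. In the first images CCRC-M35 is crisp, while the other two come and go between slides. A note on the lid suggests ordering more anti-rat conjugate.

I should move LM6 and JIM7 to 100 mM NaCl for every wash and the secondary dilution before ordering anything. The sheet's buffer suits CCRC antibodies but can make these two series bind unreliably. Since both are rat antibodies, that would look just like a failing conjugate, and the crisp mouse labeling cannot clear the buffer.

I'll make 10 mM potassium phosphate, pH 7.2, with 5.84 g/L NaCl, and use it for their blocking and primaries too as a precaution. CCRC-M35 gets its own slides and keeps 29.2 g/L.

The advice comes from bench experience with Arabidopsis alone, so I need to see whether it holds here. I'll put replicate neighboring sections through both buffers with identical lots, dilutions, timing and exposure. Each set needs positive tissue and a no-primary control, as lower salt may increase background.

If specific signal returns, I'll redo the earlier labeling. If the positive tissue fails both ways, I'll examine the conjugate and primaries. If only the moss stays dim at 100 mM, I'll record few accessible epitopes, without claiming that the polymers are missing.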